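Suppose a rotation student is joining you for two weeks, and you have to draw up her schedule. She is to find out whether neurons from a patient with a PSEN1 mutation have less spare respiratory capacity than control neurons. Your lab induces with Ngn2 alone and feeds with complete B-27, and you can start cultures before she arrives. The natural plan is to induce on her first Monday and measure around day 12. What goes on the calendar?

That plan invites a false negative. At day 12, presenilin-mutant neurons look normal in routine medium, probably because antioxidants buffer their stress. Switching to a B-27 minus antioxidants recipe on day 5 exposes a deficit by day 20, or by day 12 with miR-9/9* and miR-124 co-induced. Labs get differing results, so split both genotypes between both media on day 5 and measure on both days. Adopt the recipe if it repeatably opens or widens a gap with healthy controls. To fit her fortnight, induce two batches, nine and ten days before she arrives.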